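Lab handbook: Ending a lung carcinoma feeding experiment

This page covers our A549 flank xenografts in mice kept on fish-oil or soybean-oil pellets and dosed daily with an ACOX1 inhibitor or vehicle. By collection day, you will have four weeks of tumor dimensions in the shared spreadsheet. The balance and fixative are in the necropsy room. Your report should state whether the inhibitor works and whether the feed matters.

1. Make surviving cancer your primary endpoint. On fish oil, fluid, necrosis and possibly stroma may keep responding tumors large.
2. Weigh, bisect, drain and reweigh each tumor, because fluid adds mass.
3. Scan complete pan-keratin-stained sections from at least three levels, since handpicked fields hide cell loss.
4. Blindly score positive cells with intact nuclei outside necrosis and skin, because debris also stains.
5. Divide their area by total tissue area, including necrosis and stroma, and multiply by drained weight to estimate burden.
6. Check burden against size, because this bias is not yet well characterized.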